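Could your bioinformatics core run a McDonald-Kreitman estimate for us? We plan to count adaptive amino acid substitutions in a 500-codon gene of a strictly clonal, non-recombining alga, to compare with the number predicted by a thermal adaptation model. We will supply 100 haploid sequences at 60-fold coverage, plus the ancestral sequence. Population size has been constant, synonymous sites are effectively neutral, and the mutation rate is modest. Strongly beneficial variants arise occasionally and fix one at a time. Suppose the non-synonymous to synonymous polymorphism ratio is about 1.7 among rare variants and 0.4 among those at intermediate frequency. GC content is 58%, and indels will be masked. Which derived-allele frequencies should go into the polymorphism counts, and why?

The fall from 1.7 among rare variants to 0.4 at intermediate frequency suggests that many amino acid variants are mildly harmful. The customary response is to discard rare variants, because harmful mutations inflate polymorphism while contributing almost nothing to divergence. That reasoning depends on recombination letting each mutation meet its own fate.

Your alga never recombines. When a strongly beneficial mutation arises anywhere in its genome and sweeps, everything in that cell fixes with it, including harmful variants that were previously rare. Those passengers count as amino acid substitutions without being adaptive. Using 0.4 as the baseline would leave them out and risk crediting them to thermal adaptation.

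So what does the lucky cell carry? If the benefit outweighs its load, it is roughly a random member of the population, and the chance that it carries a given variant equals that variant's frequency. But does today's sample show what that cell will carry? Sweeps are only occasional, so selection has time to remove many rare harmful variants, and a heavily loaded cell is less likely to found a successful sweep. We do not know how these rates compare. Counting the rare class therefore risks inflating the baseline by an unknown amount.

It is safer to look for passengers that have already been picked up. A sweep carries them through the middle frequencies and up towards fixation, so the commonest unfixed variants hold evidence of the weakened constraint. Trimming those as presumably beneficial would tend to exaggerate adaptation. Such trimming makes sense when competing beneficial lineages stall at high frequency, but yours fix one at a time.

I would count all derived variants from about 15% up to 99%, unweighted, using the same window for synonymous and non-synonymous sites. The lower boundary is a convention and does not follow from your numbers. Scale the fixed synonymous differences by this ratio and subtract them from the fixed non-synonymous differences. As the one check, report the 15 to 75% estimate alongside to show how much the top class matters. I am fairly confident in the window, but one gene will give an imprecise count.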